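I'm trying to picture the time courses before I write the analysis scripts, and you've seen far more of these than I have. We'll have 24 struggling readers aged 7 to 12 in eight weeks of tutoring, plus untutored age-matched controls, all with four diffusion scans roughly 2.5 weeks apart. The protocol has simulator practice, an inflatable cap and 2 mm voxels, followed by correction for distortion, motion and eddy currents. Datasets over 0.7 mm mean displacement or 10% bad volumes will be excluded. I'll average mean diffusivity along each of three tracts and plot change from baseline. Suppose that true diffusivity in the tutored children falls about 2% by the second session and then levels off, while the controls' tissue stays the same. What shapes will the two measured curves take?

The step most able to bend these curves is getting children used to the scanner. If they move more at the first visit, residual motion could bias baseline diffusivity and create an early step resembling your effect. However, simulator practice takes away much of that novelty, the cap limits movement, and your corrections and exclusions remove the worst data. What remains would have to shift a whole-tract average by a percent or so, consistently across children, to reshape the curve. I'd expect mostly scatter, and any shared familiarisation effect would also show in the controls.

The corrections also resample the images, which mixes some neighbouring tissue or fluid into your 2 mm voxels. With identical processing at each visit, that mainly gives a constant offset, which baseline subtraction removes, and perhaps slight dilution of the change. The cap presses on the scalp and has no plausible route to altering deep white matter diffusivity by 2%.

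You should therefore see the tutored curve start at zero, fall about 2% by week 2.5, and stay there at weeks 5 and 7.5, while the control curve stays near zero. For a baseline of roughly 0.8 × 10⁻³ mm²/s, that is a drop of about 0.016 × 10⁻³ mm²/s in each affected tract. Expect wobbles of roughly a few tenths of a percent in the group means, with baseline noise shifting all three later points together. In your scripts, treat session as categorical or contrast baseline with the later sessions, since a straight line would fit this step poorly.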